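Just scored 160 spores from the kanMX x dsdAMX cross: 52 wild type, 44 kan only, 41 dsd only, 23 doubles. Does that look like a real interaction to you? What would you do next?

It's suggestive, but not yet convincing. The counts depart from 1:1:1:1 (p about 0.01), but that could just reflect each mutation reducing recovery on its own. Testing independence with a 2 × 2 comparison gives p about 0.2. Doubles are recovered at about two thirds of the rate predicted from the singles, with a 95% interval of roughly 0.35 to 1.3, so a moderate interaction remains possible. Linkage isn't apparent, with 85 parental and 75 recombinant spores, assuming one marker came from each parent.

I'd do the following, in order:

1. Give the plates two more days, since slow doubles are easily missed. Then type the dsdAMX locus by colony PCR in all 160, alongside both parents, and recount. D-serine plates can miscall spores in either direction even when the parents look right, and just seven doubles misread as kan only would explain your shortfall. Plate error rates are uncertain, so keep using PCR until the two methods agree.
2. Dissect 30 to 40 tetrads on YPD, or revisit the originals if these spores came from tetrads. Infer dead spores' genotypes from their sisters to see whether doubles die disproportionately. Photograph before replica plating so you can match colony size to genotype.
3. Measure growth rates without selection for four to six independent, PCR-confirmed spores per genotype. With wild type set to 1, compare the double's fitness with the product of the singles.

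Doubles that consistently fall below that prediction would make a good case. If they grow normally but keep going missing, examine the dead spores for a germination defect.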